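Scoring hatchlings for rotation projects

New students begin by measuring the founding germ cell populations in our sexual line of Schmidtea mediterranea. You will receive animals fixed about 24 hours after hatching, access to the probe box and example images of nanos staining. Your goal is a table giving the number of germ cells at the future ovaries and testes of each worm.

Counting every nanos-positive cell is customary, but it exaggerates female numbers about 2.5-fold by including probably somatic cells. Male numbers escape this problem.

1. Co-label with piwi-1 and DAPI, because roughly six in ten anteroventral candidates lack this germ cell and neoblast marker.
2. Require both transcripts around one nucleus in a single section, so that overlying neoblasts cannot mislead you.
3. Never make klf4l the criterion, since close to half the female germ cells would disappear.
4. Check that dorsolateral candidates show piwi-1, then calculate your own ventral fraction, because the supporting evidence is still sparse.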